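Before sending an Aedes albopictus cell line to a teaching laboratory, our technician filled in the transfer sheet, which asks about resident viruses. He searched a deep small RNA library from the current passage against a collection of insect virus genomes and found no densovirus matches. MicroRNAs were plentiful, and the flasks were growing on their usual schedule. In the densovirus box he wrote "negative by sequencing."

The search was worth running, since it uncovers many persistent viruses, but the box claims too much. Mosquito cells can carry densovirus, grow normally and yield no small RNAs from it, even when another infected stock of the same line yields plenty. The evidence is slim and comes from Anopheles, so the chance of a miss in his Aedes cells is unknown. RT-PCR on the culture being shipped will tell him whether this is one.

He should prime cDNA from total RNA with random hexamers and run two densoviral amplicons, a host gene, a known positive and a water blank. Splitting the RNA beforehand into untreated, DNase and RNase portions identifies the template. Transcripts give a DNase-resistant signal that depends on reverse transcriptase, while DNA gives an RNase-resistant one. If the amplicons disagree, he should try further regions, as a fragment in the host genome can also amplify.

Meanwhile, the sheet should read "undetermined; no viral small RNAs detected." He can report infection after a confirmed positive, or "virus not detected" after a negative with working controls.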